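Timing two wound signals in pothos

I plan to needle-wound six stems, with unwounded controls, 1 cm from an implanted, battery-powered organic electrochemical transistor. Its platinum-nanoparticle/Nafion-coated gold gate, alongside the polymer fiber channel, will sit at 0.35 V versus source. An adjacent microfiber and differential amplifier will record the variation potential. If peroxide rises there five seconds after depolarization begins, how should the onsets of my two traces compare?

The transistor senses peroxide through its reaction at the platinum-coated gate. This changes the potential drop at the gate surface, shifting the voltage felt by the polymer channel and hence its current. Because the device is a voltage-sensitive amplifier, it is reasonable to wonder whether a variation potential of tens of millivolts could masquerade as peroxide.

For that to happen, the plant would have to change the potential at the gate relative to the channel. Here the battery-powered circuit floats, the gate is held at 0.35 V against its own source, and gate and channel lie alongside each other in the same tissue. When the local extracellular potential shifts, the whole device moves with it. Only the gradient across their small separation remains. For a wave spread over roughly a centimetre and a gap of a fraction of a millimetre, that is roughly a millivolt, small beside the tens of millivolts of effective gate shift that a substantial peroxide rise can produce. The microfiber does see the full wave because its amplifier compares that site with a separate reference.

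Your voltage trace should therefore begin first, and the transistor's current should depart from baseline about five seconds later. Diffusion through the Nafion and charging of the channel will add the sensor's response time, so the measured gap may be slightly longer than five seconds. The unwounded controls should show neither onset.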